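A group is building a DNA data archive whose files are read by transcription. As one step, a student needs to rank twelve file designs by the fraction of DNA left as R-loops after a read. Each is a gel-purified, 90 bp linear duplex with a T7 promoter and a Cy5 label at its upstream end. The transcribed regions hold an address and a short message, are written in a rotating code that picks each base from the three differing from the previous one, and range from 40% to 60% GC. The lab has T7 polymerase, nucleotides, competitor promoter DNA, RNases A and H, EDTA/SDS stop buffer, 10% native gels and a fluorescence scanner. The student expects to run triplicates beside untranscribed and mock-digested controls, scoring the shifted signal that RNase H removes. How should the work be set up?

The main risk is that all twelve designs leave too little R-loop to rank. On a short linear duplex, no supercoiling helps the RNA hold off the non-template strand, so initiation depends heavily on G-rich RNA, especially runs of G near the promoter. A rotating code never repeats a base, which excludes even GG from the coded region, and raising GC content to 60% does not restore those runs. Purine-rich designs might still form some hybrid, but signals near background seem likely. Untranscribed and mock-digested controls could not distinguish that outcome, which would be good news for the archive, from an assay that loses hybrids or fails to resolve them.

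Other concerns carry less weight. Free RNA is invisible in the Cy5 channel, SDS removes shifts caused by bound polymerase, and a substantial hybrid should alter the mobility of so short a duplex on a 10% gel. Stop buffer would disable RNase H, but competitor promoter can end the read before digestion. RNase A can attack hybrids at low salt, although transcripts this short should not need trimming, so it can stay out.

The work should therefore begin with one added construct, a positive control of the same length, promoter and label, with several runs of four Gs early in its non-template strand. It should be piloted beside the most and least G-rich designs, with each reaction transcribed, quenched with competitor, split for RNase H or mock digestion, and then stopped and loaded. If the control shows no RNase H-sensitive shift, the assay needs attention before any design is judged. If it does, the planned triplicates can proceed with that control on each gel, ranking only designs that exceed background and reporting the rest as tied below the detection limit.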